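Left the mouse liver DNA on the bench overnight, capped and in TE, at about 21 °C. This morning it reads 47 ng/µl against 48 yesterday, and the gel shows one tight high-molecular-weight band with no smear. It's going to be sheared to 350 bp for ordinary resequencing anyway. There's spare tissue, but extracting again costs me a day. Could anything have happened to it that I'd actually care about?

No, your DNA is fine, and I'd use it without extracting again. Purified DNA is stable in TE at room temperature for much longer than one night. The EDTA ties up the magnesium that most nucleases need, and the Tris holds the pH where chemical damage is very slow.

Your checks agree with that. The difference between 48 and 47 ng/µl is ordinary measurement variation, and meaningful nuclease activity would have produced a smear below the band. A standard gel won't reveal occasional nicks or damaged bases, but a night at 21 °C adds far too little of either to affect a 350 bp library or your variant calls. You don't need a repair step or any extra quality checks.

Flick the tube and spin it briefly before taking your aliquot, since condensation collects under the lid and long DNA can be unevenly distributed. Then shear with your usual settings, and keep the remainder at 4 °C for the next few weeks or at −20 °C for longer.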